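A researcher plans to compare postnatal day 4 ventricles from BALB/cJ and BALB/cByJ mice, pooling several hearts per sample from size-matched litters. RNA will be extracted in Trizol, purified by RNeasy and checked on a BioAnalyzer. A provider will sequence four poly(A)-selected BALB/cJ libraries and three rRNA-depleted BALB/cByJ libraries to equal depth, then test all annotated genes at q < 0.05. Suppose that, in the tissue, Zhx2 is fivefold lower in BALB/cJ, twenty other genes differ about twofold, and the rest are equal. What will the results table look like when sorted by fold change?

Suppose the finished table names the wrong genes as the main strain differences, although RNA integrity was excellent, depth was equal and replicates clustered tightly. The cause would have to act after the RNA check and affect every sample of one strain alike. Library preparation fits, since all BALB/cJ samples are poly(A)-selected and all BALB/cByJ samples are rRNA-depleted.

Poly(A) selection largely discards RNAs without tails, whereas rRNA depletion retains them. These include replication-dependent histone mRNAs, which are plentiful in day 4 ventricles where cells are still cycling, along with Rn7sk, 7SL RNA, Rmrp, Rpph1 and many unspliced nuclear transcripts. RNeasy removes much of the RNA below about 200 nucleotides, but these longer species remain. To outrank Zhx2, the bias need only exceed fivefold, and for untailed RNAs it is roughly tenfold to a hundredfold or more. Smaller biases related to transcript length and processing will affect many ordinary mRNAs at around the size of the true twofold differences.

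Sampling noise from three or four pools is a much smaller concern. It can inflate ratios for weakly expressed genes, but most of those will fail the q threshold. The library bias is reproducible, so it will pass easily. A batch term cannot remove it because method and strain coincide completely.

Sorted by fold change, the table will be headed by histone genes and non-polyadenylated noncoding RNAs, including residual snRNAs and snoRNAs, all apparently much lower in BALB/cJ. Zhx2 should still be significant at roughly fivefold lower, but will probably sit beneath dozens or more of these artefacts. The twenty real twofold changes will be scattered among hundreds to thousands of false strain differences in both directions, and some will be masked. All seven libraries should be prepared together by one method. If sequencing has already been done, one group should be remade from retained RNA, since filtering out untailed genes removes only the most obvious errors.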